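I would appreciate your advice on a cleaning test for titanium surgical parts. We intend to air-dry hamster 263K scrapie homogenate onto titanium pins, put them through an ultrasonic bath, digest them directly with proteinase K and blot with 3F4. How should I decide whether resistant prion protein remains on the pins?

Compare them with uninfected pins dried, sonicated and digested identically, and do not demand a downshift. Mouse RML6 dried on 316L steel beads and detected with POM1 survives digestion at its undigested size, so that demand can discard real contamination. Your strain and metal could behave either way.

First blot both pin types and both free homogenates, with and without enzyme. Uninfected pins must lose an initially strong signal, and undried infected homogenate must shift. Otherwise, adjust the digestion and repeat. Once both controls pass, count surviving protein at either size as contamination.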